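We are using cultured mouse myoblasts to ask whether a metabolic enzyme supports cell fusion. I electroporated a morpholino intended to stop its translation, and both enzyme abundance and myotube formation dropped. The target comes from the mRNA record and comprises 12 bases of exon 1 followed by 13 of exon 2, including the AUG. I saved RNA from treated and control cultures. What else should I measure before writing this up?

Check splicing, because your protein measurement cannot establish blocked translation. Although only mature mRNA contains your whole target, about 12 consecutive bases pairing with pre-mRNA can cause intron retention. Evidence is scant and comes from frogs, so test your saved RNA by RT-PCR across exons 1–2, adding an intronic primer if the intron is long. Sequence any longer product that survives DNase, depends on reverse transcriptase and exceeds control levels. If exon 2 is internal, amplify exons 1–3 too. Oligos wholly within such exons can cause skipping, even at the AUG.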